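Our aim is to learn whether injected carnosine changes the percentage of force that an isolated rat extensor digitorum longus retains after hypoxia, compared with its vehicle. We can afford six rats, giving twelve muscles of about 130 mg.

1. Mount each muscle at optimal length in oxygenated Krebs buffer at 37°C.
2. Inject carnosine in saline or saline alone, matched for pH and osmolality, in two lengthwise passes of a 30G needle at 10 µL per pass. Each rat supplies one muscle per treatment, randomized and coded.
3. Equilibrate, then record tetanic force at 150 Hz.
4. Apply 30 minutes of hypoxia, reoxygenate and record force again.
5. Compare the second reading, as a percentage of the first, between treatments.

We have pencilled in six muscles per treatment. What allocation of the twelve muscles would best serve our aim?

Two needle passes will damage some fibers, so I wonder first whether any muscles should be left uninjected. But both groups receive the same injury, volume, pH and osmolality, and the aim is a comparison with vehicle. Uninjected muscles would measure the cost of injection while breaking up pairs that remove much of the variation between rats.

The percentage depends on the first tetanus as much as the second, and that first reading comes after treatment. Carnosine can increase calcium sensitivity, so it could shift the denominator. I expect little of this at 150 Hz, where a fresh muscle is close to fully activated, though the absolute forces would reveal a large shift.

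What concerns me more is which fibers will be producing that force. A 130 mg muscle is roughly two millimeters thick or more, and at 37°C oxygen from the bath probably penetrates only about half a millimeter. The core is therefore likely to be hypoxic during equilibration and to stay so after reoxygenation. Force could then fall through continuing deterioration as well as through the imposed hypoxia. Pairing does not fully solve this, because carnosine might slow that deterioration and appear to protect against the challenge. Alternatively, the combined insult might leave so little force in either group that a real benefit disappears.

I could assign muscles to continuous oxygenation to measure the decline, but I would need them under both treatments. That leaves three per condition, too few to separate the effects with any confidence. Reducing the unwanted hypoxia seems a better use of the same animals, especially as even six pairs will reveal only a fairly large, consistent difference.

I am confident that the pencilled allocation is the best one: six carnosine and six vehicle muscles, analyzed as six differences within rats. I would run the bath at about 25°C to reduce oxygen demand, accepting that the challenge becomes milder and the result applies to that temperature. I would also record a few spaced baseline tetani in each muscle, to see whether absolute force is stable and comparable before hypoxia begins.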